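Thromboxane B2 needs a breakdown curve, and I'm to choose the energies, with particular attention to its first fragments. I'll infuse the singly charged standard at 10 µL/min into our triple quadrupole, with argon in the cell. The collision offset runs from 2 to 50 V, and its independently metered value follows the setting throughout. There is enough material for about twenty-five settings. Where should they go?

Chasing the earliest change means working near the foot of a scale, where different commands sometimes produce identical treatment. I recall that mediator curves on a Q Exactive HF are often flat below a normalized collision energy of about 18, perhaps because the applied energy stops falling. Closely spaced low settings there tend to buy one spectrum many times.

For anything similar to happen here, the delivered voltage would have to part company with the requested one, and the metering rules that out. Each extra volt gives my ion another electronvolt in the laboratory frame. Any level stretch would therefore tell me about the ion itself, and the HF's 18 has no meaning on this scale.

I'll crowd the low end as usual, taking 2 to 20 V in unit steps, then 25 to 50 V in fives.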